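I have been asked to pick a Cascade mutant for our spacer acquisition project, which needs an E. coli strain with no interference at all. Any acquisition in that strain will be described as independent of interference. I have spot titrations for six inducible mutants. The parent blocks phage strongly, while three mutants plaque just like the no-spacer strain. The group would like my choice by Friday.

Our conclusion needs a true null, and plaques cannot certify one, because repeated infection cycles may overwhelm weak interference. I will induce cas and guide expression before making competent cells, then electroporate empty, target and seed-mismatch escape plasmids, using three independent batches and both control strains. I will calculate log10(empty efficiency / target efficiency) and subtract the no-spacer value. Escape should transform like empty. Any reproducible, target-specific drop disqualifies a mutant. I will choose one whose confidence interval includes zero and excludes about 0.5, a provisional margin, and describe its interference as undetectable.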